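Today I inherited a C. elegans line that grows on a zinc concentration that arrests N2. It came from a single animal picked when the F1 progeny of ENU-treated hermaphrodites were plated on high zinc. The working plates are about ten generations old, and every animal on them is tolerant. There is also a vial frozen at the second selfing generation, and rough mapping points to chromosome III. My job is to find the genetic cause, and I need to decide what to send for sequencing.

I was about to wash off the working plates and filter for homozygous variants. But the selected animal was an F1, so its new mutations were heterozygous. It could have had a dominant allele, or two recessive loss-of-function alleles that jointly weakened one pathway.

In the second case, my plates may have lost half the answer. Once zinc fixes an allele that is sufficient in two copies, a partner in an essential gene is dispensable and gets purged. Ignoring selection and linkage, which can delay this, 2/(2^n + 1) of fertile animals carry it after n selfings. That means 40% in the vial and 0.2% on my plates. Uniform tolerance, or even rescue by one gene, would not reveal the loss.

So the vial comes first. I will thaw it, save DNA and refreeze promptly, then sequence it without backcrossing, alongside our N2. The working line is only a comparison.

Next comes the filter, which must keep heterozygous calls along with homozygous ones. A partner might appear in only a fifth of reads, so a tight window around 0.5 is out. Missense, nonsense, splice and frameshift changes all stay, essential genes included.

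I will then refine the mapping and test each candidate by RNAi in N2 on zinc, even if a familiar transporter scores first. Partial knockdown may expose an essential gene, though a blank plate clears nothing.

After that, I will edit the best allele into N2 and test both zygosities. Heterozygotes as tolerant as the founder would end the search. If only homozygotes grow, I will build double heterozygotes with each likely partner and look for growth that neither single shows at the original concentration. I need large numbers, since survivors could be a few runts.

Finally, lethal or sterile alleles go over a balancer, with genotyping after each thaw. Nobody knows how often partners vanish, but checking starts with one vial.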